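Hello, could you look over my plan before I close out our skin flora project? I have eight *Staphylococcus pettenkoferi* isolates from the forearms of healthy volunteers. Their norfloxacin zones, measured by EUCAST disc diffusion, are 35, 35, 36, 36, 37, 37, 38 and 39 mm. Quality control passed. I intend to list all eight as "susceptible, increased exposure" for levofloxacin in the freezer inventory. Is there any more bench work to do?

Your plan is sound, and you can finish with the data you have.

The thing I look for in this species is a zone that clears 17 mm yet falls far short of its usual 36 mm or so. Levofloxacin-resistant isolates can turn up at 22–25 mm, so I would request a minimum inhibitory concentration for anything under roughly 30 mm, a cautious figure that has not been validated. Your smallest zone is 35 mm. All eight are just where the species normally sits, and none is guiding treatment.

Here is how I would wrap up.

1. Record all eight as levofloxacin I, meaning "susceptible, increased exposure".
2. State that the category was inferred from a negative norfloxacin screen, and give the EUCAST version you used.
3. Keep the individual diameters and the control reading in the inventory, so later users can see what supports the entries.
4. Freeze the stocks and close the project. These readings give no reason to add dilution testing or sequencing.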